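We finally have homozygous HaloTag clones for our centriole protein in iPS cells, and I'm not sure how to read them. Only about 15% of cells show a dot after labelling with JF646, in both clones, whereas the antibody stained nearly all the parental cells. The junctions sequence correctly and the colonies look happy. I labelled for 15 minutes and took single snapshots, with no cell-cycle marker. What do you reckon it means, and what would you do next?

My best bet is that you're only detecting the brightest dots, though the protein could really be there for just part of the cell cycle. Two clones agreeing argues against a clonal accident, and a short label on a scarce protein is much dimmer than antibody staining. A single plane also misses many centrioles, which sit apically in iPS colonies.

The quickest test is to label both clones and the parental line, fix them, and stain with your antibody plus a centrosome marker such as gamma-tubulin. Take z-stacks at 0.3 µm steps through the whole cell, and score Halo signal at each marked centrosome.

1. If the antibody stains nearly every cell but Halo doesn't, check labelling and sensitivity first. Try 200 nM fresh JF646 ligand for one to two hours, and overnight for comparison, followed by three washes and 30 minutes in dye-free medium. Stem cells can pump out dyes, so try JF549 or JFX650 if it stays weak. If stacks alone restore the dots, it was just focus.

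2. If the antibody is also weak or absent in the clones, the tag probably reduces the protein's level or recruitment. Correct junctions and happy colonies don't exclude that. Blot against the parental line for abundance and the expected 33 kDa shift, which will also reveal a cleaved tag or untagged protein. Count centrin foci in mitotic cells too, expecting four.

3. If Halo stays confined to a subset, look at the cell cycle with a 20-minute EdU pulse and DAPI, then film it with a tubulin marker. A real visit should last roughly 15% of the cycle. The parental staining doesn't rule this out, since even an antibody giving one blot band might also recognise a permanent centrosomal protein. Test that by staining after knockdown or knockout. An overexpressed fusion won't settle it, because excess protein can make a visitor look permanent too. Also check which isoforms use your tagged exon, as the tag could be on a stage-specific one. If the clones are healthy and the antibody fails its test, favour the knock-in, but report the other stages as "not detectable", since a faint pool could remain.

If the fusion is intact but simply faint, anti-HaloTag staining should serve for fixed work. If it's unstable or mislocalised, retag at the other end or use a longer flexible linker. I'd hold off remaking anything until you've seen the co-stain.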